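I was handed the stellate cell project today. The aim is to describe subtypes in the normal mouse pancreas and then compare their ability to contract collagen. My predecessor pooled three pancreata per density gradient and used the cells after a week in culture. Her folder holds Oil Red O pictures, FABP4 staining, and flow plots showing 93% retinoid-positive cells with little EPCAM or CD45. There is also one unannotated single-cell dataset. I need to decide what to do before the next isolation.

What stands out is that nothing in her folder tells a stellate cell from a mesothelial cell. The organ's surface lining can come through the gradient, probably because its density is similar. It expresses Fabp4 and seems to pass the retinoid gate, so her 93% could conceal something like a third mesothelium. Pdpn and Pdgfra are shared too. That fraction rests on little evidence and may shift with culture, so I need my own measurement at one week.

First, I'll co-stain an aliquot for SCA1 and GPM6A. SCA1-positive cells over all nucleated cells gives my fibroblast fraction, and the same calculation for GPM6A gives my mesothelial fraction.

Second, I'll run qPCR, with Msln and Upk1b reporting mesothelium and Dpt and Ly6a reporting fibroblasts. If Krt19 turns up anywhere, I mustn't automatically blame ducts, since mesothelium makes it as well.

Third, if there is appreciable mesothelium, I'll sort for cells that are retinoid-positive, F4/80-negative and SCA1-positive. SCA1 is what does the essential work here. I'll also gate out CD31 and CD45 to lose SCA1-bearing endothelium and leukocytes. CD105 could offer supporting evidence. I won't select on LY6C or DPP4, because they mark only subsets and I'd discard some of the diversity I'm after.

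Fourth, I'll redo the stain and qPCR on the sorted cells. Msln and Upk1b should plunge relative to unsorted material while Dpt stays. Lacking a validated cutoff, I'll aim for at least 90% SCA1-positive and less than 5% GPM6A-positive.

Fifth, I'll compare Acta2 in sorted and unsorted cultures, since activation from sorting could distort the contraction assay.

For the existing dataset, I'll label clusters expressing Msln and Upk1b without Dpt as mesothelial, drop them, and only then recluster. Otherwise I could announce surface lining as a stellate subtype. If we later move to human tissue, I'll need a different gate, because SCA1 has no direct human ortholog.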